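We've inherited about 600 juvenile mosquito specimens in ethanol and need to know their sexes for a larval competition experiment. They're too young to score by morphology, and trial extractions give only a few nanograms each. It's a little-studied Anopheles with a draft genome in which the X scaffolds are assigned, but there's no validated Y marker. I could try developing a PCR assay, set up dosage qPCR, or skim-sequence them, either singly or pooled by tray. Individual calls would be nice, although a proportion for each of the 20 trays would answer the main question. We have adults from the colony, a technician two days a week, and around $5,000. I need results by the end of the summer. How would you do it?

I'd skim-sequence them individually if you can get libraries for about $5 each, and pool by tray otherwise. Males have half the relative X depth of females, so you need no marker, and a nanogram or so is enough for tagmentation.

1. Get quotes and turnaround times now for miniaturised libraries with enough indexes for 600. You have about $8 per larva in total, so aim for under $7 including extraction and sequencing.
2. Pilot 12 adults of each sex, diluted to larval DNA levels, plus a dozen larvae. Use virgin females or their heads and thoraces to avoid stored sperm. Keep only X scaffolds that show the twofold difference, and use the larvae to see how many reads are lost to gut microbes.
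3. Extract the rest in plates with a cheap bead method, drying off the ethanol first. Spread each tray across plates and include known adults and a blank on each. Seven plates should take your technician about a month.
4. Aim for 100,000 to 200,000 read pairs each. Divide uniquely mapped X reads by autosomal reads and scale to the adult females. You should get clusters near 0.5 and 1, and can repeat anything in between.

Pooling needs only 20 libraries plus controls, but larger larvae contribute more DNA, and size may depend on both sex and competition. So extract individually, pool equal amounts of DNA and keep the leftovers. The male fraction is twice the shortfall of the scaled ratio from 1. One larva in 30 shifts that ratio by just 0.017, so expect approximate proportions and include known mixtures.

Scale the pools to female libraries made with the same DNA input, kit and cycle number. In very AT-rich genomes, PCR can under-represent an X that is slightly lower in GC than the autosomes, which looks like extra males. This isn't seen consistently and may not apply to your Anopheles, so check whether X and autosomal depth match in your pilot females.

Dosage qPCR is the fallback if the sequencing queue is too long, although resolving one cycle takes replicates and thousands of wells. A Y-specific PCR would be cheapest, but I'd only pursue it if you'll be doing this regularly, since development could swallow the summer.

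Measure or photograph the larvae before extraction if you might want size by sex later.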